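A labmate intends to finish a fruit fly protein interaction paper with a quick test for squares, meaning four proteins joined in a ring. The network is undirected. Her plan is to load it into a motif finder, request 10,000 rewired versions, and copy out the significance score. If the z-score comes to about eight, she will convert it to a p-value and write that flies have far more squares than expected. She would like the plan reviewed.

That sentence would claim a precision the sampling cannot support, and it could name the wrong quantity. Null counts need not be normal, and 10,000 networks resolve an empirical p-value only to about 0.0001. Her program may also test concentration, the number of squares divided by all connected four-protein subgraphs, which can drop even as squares become more numerous.

A single run also hides any dependence on the seed. In the directed E. coli transcription factor network, NetMODE's switching can yield visibly different histograms from runs this large. For an undirected network, she should presume neither that this happens nor that it doesn't.

She should identify the program's statistic, save every network's counts, and do four differently seeded runs of 10,000 that preserve each protein's degree. Then she should compare histograms, means, standard deviations and verdicts. More switching between samples is the first thing to try for a mismatch, and one that persists makes significance unresolved.

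I recommend replacing the converted z-score with two labeled ranges of empirical p-values, one for count and one for concentration.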